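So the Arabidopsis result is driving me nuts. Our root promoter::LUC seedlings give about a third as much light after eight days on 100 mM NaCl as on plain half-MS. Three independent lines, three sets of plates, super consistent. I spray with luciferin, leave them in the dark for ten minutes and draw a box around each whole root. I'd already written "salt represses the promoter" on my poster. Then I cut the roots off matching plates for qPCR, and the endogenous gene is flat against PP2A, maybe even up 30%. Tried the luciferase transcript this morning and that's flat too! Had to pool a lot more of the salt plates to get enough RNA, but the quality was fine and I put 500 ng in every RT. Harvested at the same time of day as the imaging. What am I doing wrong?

Most likely your salt roots are just smaller. The box totals light from the whole root, while qPCR measures expression relative to PP2A. Having to pool more plates fits, and a third as much root would explain the entire drop.

Weigh blotted, pooled roots from matching plates and divide background-subtracted light per root by weight per root. Your existing images offer a quicker check using root area or equal-sized boxes on matching zones, though salt also changes thickness.

If a gap remains, salt may be affecting luciferin uptake, ATP or the enzyme. Assay root extracts with excess luciferin and ATP, normalized to protein, and include a constitutive LUC line next time.

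Take "salt represses the promoter" off the poster, since both transcripts argue against it.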